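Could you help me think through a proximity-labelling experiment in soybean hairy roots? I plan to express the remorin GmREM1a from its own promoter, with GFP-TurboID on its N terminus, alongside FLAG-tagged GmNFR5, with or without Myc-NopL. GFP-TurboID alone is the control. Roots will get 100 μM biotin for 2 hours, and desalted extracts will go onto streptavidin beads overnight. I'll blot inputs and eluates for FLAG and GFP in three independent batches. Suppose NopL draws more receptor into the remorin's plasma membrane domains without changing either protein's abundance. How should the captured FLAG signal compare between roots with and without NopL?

I'll start from what the beads report. TurboID biotinylates accessible lysines within roughly ten nanometres, and NFR5 has a cytoplasmic kinase-like domain on the same face of the membrane as the remorin. Captured FLAG should therefore track how much receptor comes close to the bait during labelling.

My first question is whether the bulky tag could misplace the remorin, so that it labels the wrong neighbours. To spoil the comparison, it would have to keep much of the bait out of its usual domains. But remorins attach to the membrane through a short C-terminal anchor and oligomerise through their coiled coil, and your tag sits at the far end of the flexible N-terminal region. The native promoter also limits overexpression. I think serious mistargeting is unlikely, and a look at the GFP for patchy plasma membrane fluorescence would readily check it.

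I also wonder whether two hours in 100 μM biotin could label nearly all the receptor even without NopL, hiding any increase. That would require most receptor molecules to reach the bait and be labelled already. With native-level bait, biotin having to penetrate the roots, and membrane proteins moving slowly in walled cells, partial labelling seems much more likely. Desalting removes the free biotin that would otherwise fill the beads.

So I expect more FLAG-GmNFR5 in the streptavidin eluate with NopL than without it, while FLAG and GFP inputs stay the same. Captured GFP-TurboID-GmREM1a, which largely reflects self-labelling, should be similar and gives you a useful normaliser. I would expect some receptor capture without NopL, and only weak, NopL-independent capture with GFP-TurboID alone. I can't predict the fold increase, but a rise would support greater proximity between receptor and remorin, without establishing direct binding.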